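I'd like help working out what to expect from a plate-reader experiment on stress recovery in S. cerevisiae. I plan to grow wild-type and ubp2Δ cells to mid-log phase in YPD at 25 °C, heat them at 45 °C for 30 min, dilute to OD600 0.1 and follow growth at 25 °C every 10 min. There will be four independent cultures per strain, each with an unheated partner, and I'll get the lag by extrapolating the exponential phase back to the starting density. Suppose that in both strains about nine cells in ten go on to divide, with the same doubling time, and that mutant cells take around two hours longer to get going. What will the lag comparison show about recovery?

Your extrapolated lag combines the time cells take to restart with the time needed to make up for cells that never divide, since those still contribute to the starting OD. Greater killing of the mutant could therefore look like slower recovery. With a doubling time of roughly two hours at 25 °C, though, the mutant would need about half the wild-type survival to produce a two-hour gap. At 90% survival, the penalty is only 0.15 doublings, or roughly 20 minutes, and it cancels because both strains share it.

The mutant might also lag after dilution regardless of heat. That would have to be a substantial delay to matter, which is unlikely for mid-log cells moved into the same medium, and your unheated partners measure it directly.

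You should see heated curves with parallel exponential phases, with ubp2Δ shifted about two hours later, which ten-minute readings will easily resolve. Subtract each unheated partner's lag and compare the differences between strains. Under your assumptions, the extra lag shows that surviving mutant cells take longer to resume growth after heat shock. Colony counts before and after heating would document the equal survival for your readers.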